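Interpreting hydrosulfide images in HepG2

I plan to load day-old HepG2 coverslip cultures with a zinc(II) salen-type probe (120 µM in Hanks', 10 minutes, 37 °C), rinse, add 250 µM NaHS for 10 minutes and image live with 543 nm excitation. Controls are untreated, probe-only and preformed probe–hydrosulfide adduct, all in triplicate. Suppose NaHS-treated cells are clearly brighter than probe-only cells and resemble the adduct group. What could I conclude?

Let's start with where this chemistry comes from. Zinc salen probes are usually characterized in clean solution, where hydrosulfide reaches an available zinc site and changes the emission. We need both access and a responsive probe to carry over into cells.

Access looks reasonable. Near pH 7.4, roughly a fifth to a quarter of the sulfide is H2S, which crosses membranes rapidly and re-forms hydrosulfide inside. Some escapes or is oxidized, but 250 µM for ten minutes is a generous challenge, and losses would weaken our signal.

Unlike a cuvette, a cell also contains millimolar glutathione, phosphates and proteins that could bind zinc or alter emission. To spoil our comparison, these would have to saturate or destroy the probe, or brighten it only after NaHS addition. Probe-only cells contain the same competitors, and the clear increase argues that a useful response survives.

Could sulfide instead strip out the zinc? That can happen with zinc complexes, but free salen ligands are usually dimmer. A brighter signal resembling the preformed adduct favours binding, although intensity alone cannot identify the emitting species.

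With matched timing and imaging settings, we can conclude that the probe loads into living HepG2 cells and reports added hydrosulfide by increased fluorescence, consistent with formation of the adduct. That is a sound qualitative demonstration. It does not establish sensitivity to endogenous sulfide, and matching the adduct group's brightness does not mean complete conversion, since the two forms may load differently.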